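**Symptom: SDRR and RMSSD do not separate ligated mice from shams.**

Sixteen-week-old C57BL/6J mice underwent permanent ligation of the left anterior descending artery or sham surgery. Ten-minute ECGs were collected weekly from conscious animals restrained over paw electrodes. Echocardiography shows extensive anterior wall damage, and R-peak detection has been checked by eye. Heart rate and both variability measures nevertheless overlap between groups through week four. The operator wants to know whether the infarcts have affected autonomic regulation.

**Likely cause:** The baseline is too low to reveal a decline. Under restraint, C57BL/6 mice have a rapid, very regular heartbeat, probably from sympathetic predominance. Infarction then barely moves SDRR (the standard deviation of RR intervals) or RMSSD (the root mean square of successive differences). Adding mice will not create room for a fall.

**Remedy:** Select a background that is variable under your recording conditions. C57BL/6 × 129/Sv F1 hybrids sit about three to four times higher, then decline by some 60–80% after infarction, finishing near C57BL/6 values.

1. Obtain a pilot batch of hybrids, such as B6129SF1/J, at three to six months old. Include both sexes, as sex seems to matter much less than background. Avoid pure 129 mice, which are prone to ventricular rupture.
2. After your normal acclimatisation, take ten-minute ECGs alongside a few unoperated C57BL/6 mice. Continue only if hybrid variability is severalfold greater. This is the decisive check, because results from other laboratories are inconsistent.
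3. Record before and ten minutes after giving atropine at 0.5 mg/kg with propranolol at 1 mg/kg intraperitoneally. Look for the strains to converge. RMSSD roughly halves in both, so its fall alone does not show suitability.
4. Calculate group sizes from the pilot's spread. Assume a smaller decline than the one above, which is unconfirmed for purchased hybrids against shams.
5. Expect to lose about half of the infarcted animals. Buy 2.5 males or two females per required survivor, and revise this as your own losses become known.
6. Compare with shams on days 3, 7, 14 and 28. Leave out day 1, when surgery and buprenorphine confound the ECG.

**Cautions:** Matching heart rates do not prove matching autonomic tone, because chronic infarction slows the heart's own rhythm and may mask sympathetic drive. Telemetry is not a guaranteed fix for C57BL/6, and habituation is untested. The strain may still suit remodelling or arrhythmia work.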